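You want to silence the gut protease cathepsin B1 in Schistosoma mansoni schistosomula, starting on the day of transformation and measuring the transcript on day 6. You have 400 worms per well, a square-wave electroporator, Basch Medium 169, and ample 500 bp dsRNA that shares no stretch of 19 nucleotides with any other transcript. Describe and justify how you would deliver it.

Model answer. Silencing of related proteases is the obvious concern, but the lack of shared sequence makes it unlikely.

The harder choice is how long the reagent stays with the animal. When a forceful treatment is routinely followed by incubation in the same reagent, it can take credit for uptake that happens later. Anyone who copies only the forceful part then loses most of the effect.

Here, relying on a pulse and rinsing afterwards could leave 85–100% of the transcript, and a good dsRNA would be discarded as inactive.

In newly transformed schistosomula, long dsRNA can silence mainly through continued soaking, probably because the gut starts ingesting it almost immediately. Pulsing and washing removes only 0–15% of gut transcripts and about half of tegument transcripts, while soaking alone removes roughly 75% or more of either. I would therefore skip electroporation and keep each well's worms in 1 ml of Basch medium with 5% serum and 30 µg/ml dsRNA for all six days. Because results differ between laboratories, I would first confirm knockdown against an irrelevant dsRNA, using qPCR primers outside the dsRNA region.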